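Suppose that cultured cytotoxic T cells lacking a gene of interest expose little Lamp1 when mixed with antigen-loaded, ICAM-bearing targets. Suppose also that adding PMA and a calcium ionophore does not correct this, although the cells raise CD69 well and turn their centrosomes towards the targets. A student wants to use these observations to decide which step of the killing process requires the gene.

**1. Do these observations establish a granule defect?**

They do not. In cultured mouse cytotoxic T cells, PMA plus A23187 gives strong CD69 but modest Lamp1, and robust degranulation against such targets still requires antigen and LFA-1. Cells without talin match the student's description and form fewer conjugates, so poor contact remains a candidate.

**2. Which comparison matters most?**

Compare drugs alone with drugs plus targets in control cells, because the response varies between laboratories. Run unstimulated and target-only wells alongside, include the mutant, and measure Lamp1 and CD69 with LFA-1 blockade or isotype antibody. Near-maximal control Lamp1 from drugs alone would justify suspecting the granule pathway.

**3. What should follow if targets add much more Lamp1?**

Mix differently labelled T cells and targets, incubate, fix, and divide double-positive flow events by all T cell events, using LFA-1 blockade as a reference. With normal conjugates, examine local signalling, integrin pulling, granule delivery and fusion. With fewer conjugates, pursue adhesion, while allowing that a granule defect may coexist.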